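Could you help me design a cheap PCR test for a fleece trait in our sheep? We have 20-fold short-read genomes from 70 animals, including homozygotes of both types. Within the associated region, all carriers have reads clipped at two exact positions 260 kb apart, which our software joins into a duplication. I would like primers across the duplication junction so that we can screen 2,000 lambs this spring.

Clipped reads arise whenever an aligner can place only part of a read. That happens at real junctions, but also when DNA missing from the reference contains a short repeat and its reads land on another copy. An intact site then shows precise clipping in carriers alone. Your predicted junction may therefore not exist, and a test for it could score every lamb negative. Establish the allele first.

1. List every cluster in the region, with mate and supplementary positions. Search the aligned and clipped portions against the genome for shared repeats or unplaceable sequence.

2. Amplify each site separately from both kinds of homozygote by long-range PCR, priming in cleanly aligned flanks and allowing for many extra kilobases. Sequence the products with long reads. A carrier site matching the reference is probably intact.

3. Polish the recovered allele with short reads, splice it into the reference and remap all 70 animals. Both clusters should vanish. A survivor suggests misassembly or another variant.

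4. Now design short, similarly sized amplicons for the verified junction and the other allele. Check them against the remapped genotypes before screening lambs.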